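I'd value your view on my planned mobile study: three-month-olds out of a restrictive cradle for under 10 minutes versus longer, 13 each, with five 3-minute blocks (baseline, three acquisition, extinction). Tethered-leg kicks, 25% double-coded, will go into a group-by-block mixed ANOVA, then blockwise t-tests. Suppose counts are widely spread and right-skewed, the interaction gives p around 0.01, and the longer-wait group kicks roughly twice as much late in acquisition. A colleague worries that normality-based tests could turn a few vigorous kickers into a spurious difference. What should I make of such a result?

If this difference proved spurious despite good coder agreement, a few vigorous kickers would be an obvious suspect. However, extreme infants inflate the error variance along with the mean. One enormous count in otherwise similar groups drives t toward about 1, well short of significance. With equal groups and similarly skewed distributions, these tests generally hold their false-positive rate or become conservative. Reaching p around 0.01 usually requires a shift shared by a fair number of infants.

A likelier statistical failure is unequal variance and correlation across blocks, which double-coding cannot reveal and which can flatter the interaction. Its size is limited, though. An uncorrected p of 0.01 corresponds to F of about 3.5 on 4 and 96 degrees of freedom. Even a Greenhouse–Geisser correction that halved both would give roughly 0.04.

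The remaining route to error lies in attribution. Unless waiting time is assigned at random, the groups may also differ in feeding, sleepiness or household routine. That would leave the difference real while limiting claims about its cause.

The result should be taken as reasonable evidence that the longer-wait group increased its kicking more, and skew is unlikely to have manufactured it. Report the corrected interaction with individual trajectories, and treat the blockwise tests as locating the difference. A log-scale reanalysis should reassure the colleague. The twofold estimate will be imprecise with 13 per group, and it describes kicking performance, which need not reflect a difference in ability to learn.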